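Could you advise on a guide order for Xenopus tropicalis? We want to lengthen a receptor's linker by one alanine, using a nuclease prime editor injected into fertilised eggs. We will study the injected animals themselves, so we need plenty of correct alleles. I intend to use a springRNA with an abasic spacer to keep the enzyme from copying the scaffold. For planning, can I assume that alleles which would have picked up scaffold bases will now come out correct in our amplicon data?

No, budget nothing for those alleles. In zebrafish embryos, a spacer makes scaffold insertions rarer, yet exact insertions show no detectable increase. What raises them there, by severalfold, is replacing the springRNA with a pegRNA that has a short homology arm. Whether frogs follow suit is something your first injections should settle.

1. Design a pegRNA encoding the alanine, with 13–14 nt of homology and a primer-binding site of 10–13 nt. Resist making the extension much longer, since that can cost you edits.
2. Inject it, a matched plain springRNA and your spacer guide into separate groups. Use editor mRNA throughout. For three-base inserts in zebrafish, it gives about the same yield as ribonucleoprotein with fewer indels.
3. Sequence the target from roughly ten individual embryos per group.
4. For each embryo, divide exact reads by total reads. Dividing by edited reads would reward a guide merely for making fewer bad alleles.

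Add the pegRNA to this order, and use the winner of step 4 for the receptor experiments.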